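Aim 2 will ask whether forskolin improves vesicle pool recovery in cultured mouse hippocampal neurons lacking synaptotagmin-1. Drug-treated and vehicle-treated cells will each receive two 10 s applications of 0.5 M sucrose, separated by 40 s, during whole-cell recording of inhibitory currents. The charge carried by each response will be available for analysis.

Second-to-first charge is conventionally read as the fraction refilled, but in these neurons pipette-to-cell resistance roughly doubles between applications, which theory predicts will understate recovery. Before each application, with pipette capacitance cancelled, we will therefore estimate resistance as a 5 mV step divided by its peak capacitive current. We will compare resistance rises and voltage errors (current times uncompensated resistance) between treatments. Unless errors are negligible against the driving force, ratios will represent only rough relative recovery. We will compare uncorrected ratios only if both rises and errors match across treatments.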